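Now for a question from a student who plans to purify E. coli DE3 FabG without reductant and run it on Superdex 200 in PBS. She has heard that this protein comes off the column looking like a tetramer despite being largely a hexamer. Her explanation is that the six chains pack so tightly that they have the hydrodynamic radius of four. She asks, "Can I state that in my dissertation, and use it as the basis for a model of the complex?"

You can offer it as a possibility, but you cannot state it as the cause or build a model on it.

Here is what you can say outright. Unreduced DE3 FabG is mostly hexamer, and the column underestimates that mass by about a third. The hexamer depends on a disulfide between subunits, for which Cys167 is required. Add DTT, or use the K12 protein with arginine there, and you get dimers and tetramers in a concentration-dependent equilibrium.

A tetramer-like radius is plausible, but it is unproven, and the peak could instead contain several unresolved species. An elution volume cannot choose between those explanations or tell you how the chains are arranged. The bond may also form during purification, so make no claim about cells.

For your dissertation, verify residue 167 and run gels with and without β-mercaptoethanol. Then weigh the species, with and without DTT, using mass photometry near 100 nM and native mass spectrometry from 0.15 to 40 µM. Report those masses, give compactness one sentence as a hypothesis, and leave the model out.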